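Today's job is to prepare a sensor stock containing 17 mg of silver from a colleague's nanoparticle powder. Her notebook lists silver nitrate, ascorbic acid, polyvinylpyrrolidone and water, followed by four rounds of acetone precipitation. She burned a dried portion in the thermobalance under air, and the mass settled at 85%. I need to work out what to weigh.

Do the acetone steps matter here? They would if she had used sodium borohydride, because its borate byproduct can follow the particles through each precipitation and survive the furnace, inflating the apparent silver content. But she reduced with ascorbic acid, and her recipe has no source of boron. Leftover reductant burns away along with the polymer.

I can therefore take the residue as silver in the normal way. Dividing 17 mg by 0.85 gives 20 mg, so I will weigh that much dry powder and make up the stock.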